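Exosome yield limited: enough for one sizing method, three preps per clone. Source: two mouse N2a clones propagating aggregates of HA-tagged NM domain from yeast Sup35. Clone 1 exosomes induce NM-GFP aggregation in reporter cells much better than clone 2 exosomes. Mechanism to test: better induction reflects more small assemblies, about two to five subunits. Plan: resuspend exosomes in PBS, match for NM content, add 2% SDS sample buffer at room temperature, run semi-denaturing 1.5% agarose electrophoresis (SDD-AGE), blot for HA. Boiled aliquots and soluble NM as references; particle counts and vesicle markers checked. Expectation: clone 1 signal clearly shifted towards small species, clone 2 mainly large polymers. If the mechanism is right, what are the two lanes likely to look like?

Let's put sizes on these things first. NM is roughly 30 kDa, so two to five subunits come to about 60–150 kDa. The SDS-resistant polymers that make the familiar SDD-AGE smear run to megadaltons, and 1.5% agarose has pores wide enough to let those through. It will barely sieve something of 100 kDa. So a dimer or pentamer should run at or just behind the monomer, probably within the same broad spot.

That assumes they survive the sample buffer. The detergent should open the vesicles, and mature amyloid withstands 2% SDS at room temperature, but an assembly with so few contacts may not. If it falls apart, it runs as monomer. Either way, it ends up near the front, and your boiled and soluble references will mark that position without telling you what is in it.

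Could you still see the smear lose signal to the front? You could if much of the NM were in small assemblies, but the mechanism doesn't require that. The blot reports subunits, whereas seeding depends on particles. Moving just 5% of the material from 100-subunit polymers into tetramers would more than double the particle count while leaving 95% of the smear intact. Matching total NM and counting vesicles won't expose that difference.

So even if you're right, I'd expect two rather similar lanes, each with a high-molecular-weight smear and an unresolved spot near the monomer position. Clone 1 might have a stronger front, but that could equally be soluble NM, and similar lanes wouldn't count against your mechanism.

With material for one method, I'd use mild crosslinking before adding SDS, followed by gradient SDS-PAGE and the HA blot, which can resolve dimers through pentamers. Crosslink soluble NM alongside at a matched concentration, so you can judge whether the reagent itself creates a ladder.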